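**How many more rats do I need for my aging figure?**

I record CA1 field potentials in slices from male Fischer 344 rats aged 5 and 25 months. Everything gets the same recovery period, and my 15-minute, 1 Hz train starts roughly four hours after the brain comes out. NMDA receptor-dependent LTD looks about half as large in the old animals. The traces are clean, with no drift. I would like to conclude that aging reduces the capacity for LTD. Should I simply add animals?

**Best answer:** Change your schedule first. Slices become able to express full LTD only gradually, and old ones lag, even with flawless baselines. At four hours, that lag alone could produce your twofold gap, and extra rats would just measure it more precisely.

Deliver the train 5–7 hours after dissection, with similar times for both ages. That window rests on one laboratory's work, so plot LTD against elapsed time and confirm that each group has leveled off. Report your early data separately, since nobody knows which window better represents the living brain.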